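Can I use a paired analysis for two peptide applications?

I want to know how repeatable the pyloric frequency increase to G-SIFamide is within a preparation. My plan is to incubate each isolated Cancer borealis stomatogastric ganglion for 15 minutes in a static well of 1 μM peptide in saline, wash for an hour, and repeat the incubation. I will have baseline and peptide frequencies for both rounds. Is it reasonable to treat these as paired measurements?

Yes, pairing suits this experiment.

Reusing a ganglion becomes a problem after a strong static dose of G-SIFamide, meaning 1 μM in hemolymph or 10 μM in saline. Either leaves the peptide largely unable to evoke a gastric mill rhythm a second time, despite a wash. People studying that rhythm under those conditions need separate ganglia for each treatment.

Your 1 μM is dissolved in saline. That exposure produces no detectable suppression, so a second round after an hour's wash can fairly be compared with the first. Don't be alarmed if you see few gastric mill rhythms in either round, because this treatment rarely evokes them even in a fresh ganglion.

Take each baseline in a static well of plain saline, timed and handled like the peptide incubation, since a well without flow can warm by up to 3°C. Subtract each baseline from its peptide frequency, then examine the difference between the two increases within each ganglion. Go ahead with both applications and the paired analysis.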